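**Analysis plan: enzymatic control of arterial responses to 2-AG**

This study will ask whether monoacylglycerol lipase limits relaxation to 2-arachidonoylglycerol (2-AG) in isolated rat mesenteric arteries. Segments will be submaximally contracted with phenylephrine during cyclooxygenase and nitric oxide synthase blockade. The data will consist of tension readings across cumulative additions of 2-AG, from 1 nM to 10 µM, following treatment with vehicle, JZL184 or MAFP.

**Eligible concentrations.** Potentiation will be assessed only at inhibitor concentrations that leave tone unchanged. Customary micromolar concentrations risk causing relaxation that would be wrongly credited to 2-AG. We will therefore begin with 300 nM JZL184 and 30 nM MAFP, allowing 40 minutes for covalent inhibition to accumulate. Because evidence for these ceilings is sparse, each inhibitor will first be compared with vehicle in contracted segments receiving no 2-AG over the full recording period. Any drug-related decline will prompt a lower concentration. Restoring tension with phenylephrine will not count as a correction.

**Outcome.** Percentage relaxation will equal 100 × (contracted tension − current tension)/(contracted tension − baseline tension). Treatments will be compared by pEC50 where curves plateau and by area under the curve where they do not.

**Interpretation.** A role for the lipase will require enhancement by both inhibitors without enhancement of anandamide responses. These concentrations may not inhibit completely, so a null result will lead to longer incubation or a homogenate hydrolysis assay before any increase is considered.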